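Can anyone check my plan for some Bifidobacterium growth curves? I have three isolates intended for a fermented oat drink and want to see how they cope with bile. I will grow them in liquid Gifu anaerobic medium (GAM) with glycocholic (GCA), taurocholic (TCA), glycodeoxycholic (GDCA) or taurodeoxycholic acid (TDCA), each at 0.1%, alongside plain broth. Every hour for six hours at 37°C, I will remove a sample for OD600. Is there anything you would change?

Halve the GDCA to 0.05%. At 0.1%, it can slowly set GAM cultures solid, so tubes that start out normal become impossible to sample, and no blank will rescue them. The lower dose should give you all six hours. Leave GCA, TCA and TDCA at 0.1%, since TDCA stays workable despite having the same deoxycholate core.

Evidence for this is slim, so rehearse the full incubation with and without your bifidobacteria, tilting and pipetting hourly. If anything thickens, reject its readings and try less. For a fair toxicity ranking, also run all four at about 1 mM.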